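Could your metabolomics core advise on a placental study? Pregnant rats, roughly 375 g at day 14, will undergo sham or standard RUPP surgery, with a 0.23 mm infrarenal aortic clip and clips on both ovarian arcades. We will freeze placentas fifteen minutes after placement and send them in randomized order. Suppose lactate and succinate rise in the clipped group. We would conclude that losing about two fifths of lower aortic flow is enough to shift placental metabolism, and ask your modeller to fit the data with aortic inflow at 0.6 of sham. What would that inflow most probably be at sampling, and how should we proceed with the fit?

The value of 0.6 needs examining first. The familiar reduction of about two fifths in RUPP describes uterine perfusion pressure or perfusion in the established model. It is not a calibration of aortic flow minutes after clipping. Pressure and flow need not fall equally, and an animal studied days later has had time to develop collateral supply.

The geometry suggests something much more severe at first. The infrarenal aorta of a rat this size is well over a millimetre across, and each wall is on the order of a tenth of a millimetre thick. Flattening it into a 0.23 mm gap leaves two walls occupying most of the space. Resistance through a slit rises roughly with the inverse cube of its height, so the remaining lumen should pass little blood. Downstream dilation cannot overcome such a restriction, fifteen minutes allows no vessel remodelling, and the ovarian clips limit the main alternative route to the uterus. Survival of these animals is no contradiction, since existing collaterals can sustain tissue even when little blood crosses the clip.

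Anaesthesia and collection delay also affect lactate and succinate, but matched sham surgery and equally rapid freezing should largely balance them, while randomization handles analytical drift. The metabolic difference would probably be real, but it would reflect acute, severe ischaemia.

Aortic inflow at sampling is therefore most likely far below 0.6 of sham, plausibly under 0.2 and possibly near zero. The direction is fairly secure, although the number is only a geometric estimate. Before fitting, measure flow just below the clip with a transit-time probe or Doppler at fifteen minutes, in a few matched clipped and sham dams under the same anaesthetic. Fit with that measured distribution, allowing for collateral supply to the placenta, and withhold the claim that a two-fifths loss is sufficient.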